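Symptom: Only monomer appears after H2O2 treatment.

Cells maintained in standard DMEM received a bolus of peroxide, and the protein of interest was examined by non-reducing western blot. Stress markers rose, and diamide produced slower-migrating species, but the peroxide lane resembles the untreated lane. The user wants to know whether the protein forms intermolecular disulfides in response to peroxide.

A blot shows only the disulfides that cells have not yet reduced. Standard DMEM often contains 25 mM glucose, which may supply enough NADPH to erase them as they form.

The main remedy is to culture and expose cells in 5.6 mM glucose. For p53, this can lift a nearly absent signal to about the diamide level, whereas using PBS for the exposure alone does not.

Test overnight and multiday adaptation, with treated and untreated cultures at both glucose levels. Sample early, alongside diamide (about 200 µM, 15 minutes). Apply 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, lyse with 100 mM iodoacetamide, and immunoprecipitate. True complexes collapse to monomer with reductant. If none appear despite confirmed exposure, try glucose oxidase or auranofin.

Support for this remedy is limited to tagged, overexpressed p53 in HEK293T cells, and the mechanism is unproven. FOXO factors and 2-Cys peroxiredoxins respond even in high glucose. Compare both media before calling your protein resistant, and state the glucose concentration.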